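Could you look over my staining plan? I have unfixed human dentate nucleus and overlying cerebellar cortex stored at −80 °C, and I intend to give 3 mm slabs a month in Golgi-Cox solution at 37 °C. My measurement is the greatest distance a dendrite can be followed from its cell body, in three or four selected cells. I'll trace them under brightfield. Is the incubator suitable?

Yes, use it. Warm impregnation is a problem in thawed, unfixed human cerebellum when you need neuron or spine counts, because much of what you would count stays unstained. You are following a few cells to their farthest visible point, and warmth favours that. Ice water would cut your maximum visible reach by roughly 30% while supplying extra cells you don't need. Keep the slabs dark at 37 °C, renew the toxic solution on your normal schedule, and trace the longest well-filled dendrites as planned.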